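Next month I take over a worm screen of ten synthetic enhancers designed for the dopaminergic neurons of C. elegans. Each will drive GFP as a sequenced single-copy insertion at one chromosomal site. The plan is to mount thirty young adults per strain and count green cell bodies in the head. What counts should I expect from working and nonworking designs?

A hermaphrodite normally has six dopaminergic neurons in its head, so my first guess is up to six for a working design and zero for a failure. But that borrows the cell number from normal animals and applies it to modified ones. A count of glowing objects depends both on how many exist and on how many glow, and a zero doesn't say which is lacking.

If a strain has lost these neurons or changed their fate, I could get thirty zeros from a functional enhancer. I'd list too many failures and miss a neuronal defect. Matching insertions and green sister strains wouldn't warn me. I know of this concern from flies, so for worms I'll treat it as something to check.

Every zero strain needs an independent view of its neurons before I call the enhancer inactive. I'll cross in an established red dopaminergic marker, such as a dat-1 reporter, and score both colours beside an age-matched positive strain. Six normal red neurons without green would support no detectable activity in young adults. If red is missing too, in worms confirmed to carry the marker, I'll report the strain as inconclusive and keep it among the ten tested.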